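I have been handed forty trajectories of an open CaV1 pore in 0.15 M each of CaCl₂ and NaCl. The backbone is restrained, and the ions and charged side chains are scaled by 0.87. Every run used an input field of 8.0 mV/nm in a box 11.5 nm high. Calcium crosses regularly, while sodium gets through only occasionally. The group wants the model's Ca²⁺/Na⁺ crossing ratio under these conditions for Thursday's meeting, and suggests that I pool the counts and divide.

Before dividing, I should check how hard these ions were driven. Selectivity in this pore depends on resident calcium blocking sodium. In simulations pushed to around 200 mV to collect more crossings, that preference can all but vanish, so such counts cannot stand in for a physiological ratio.

The effective voltage is the scaling factor times the input field times the box height. Here that is 0.87 × 8.0 mV/nm × 11.5 nm, or about 80 mV. It is the same in every run and already within the range I would choose, about 100 mV or less. Pooling is appropriate, and I need no additional voltage series.

I will count complete crossings after equilibration, sum them over the replicates, and divide the calcium total by the sodium total. The bath concentrations are equal, so no concentration correction is needed. The few sodium events will dominate the uncertainty, so I will take an exact 95% binomial interval for the calcium fraction p and convert its limits with p/(1 − p). Thursday's slide will show both counts, the ratio and its interval, labeled 80 mV.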